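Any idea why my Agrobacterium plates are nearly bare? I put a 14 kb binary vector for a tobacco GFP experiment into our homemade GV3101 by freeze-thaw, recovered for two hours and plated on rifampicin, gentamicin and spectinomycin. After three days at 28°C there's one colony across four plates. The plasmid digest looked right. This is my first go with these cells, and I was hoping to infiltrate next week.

My best bet is poorly competent cells, since the batch is untested and freeze-thaw is inefficient, especially with large plasmids. In order of likelihood:

- The cells or DNA input fell short. Use about 1 µg of plasmid per 100 µL, freeze in liquid nitrogen, thaw for five minutes at 37°C, recover for three to four hours at 28°C and plate everything. If needed, remake cells at OD600 0.5 to 0.8 in cold 20 mM calcium chloride.
- The selection is wrong or too harsh. Confirm that the vector's bacterial marker is spectinomycin. Typical levels in µg/mL are rifampicin 10 to 25, gentamicin 25 and spectinomycin 50 to 100.
- The vector cannot replicate. pGreen types need pSoup, so check the map.

Repeat alongside a proven spectinomycin binary, and streak untransformed cells on rifampicin plus gentamicin. If only the control plasmid works, suspect your vector or prep. If both fail but the streak grows, suspect competence. No growth on the streak implicates viability, the strain or those antibiotics. Electroporating washed cells with 50 ng of DNA is the best fallback.

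Meanwhile, restreak your one colony and check it by PCR, since it could be a spontaneous resistant mutant. One true clone is enough to infiltrate next week.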